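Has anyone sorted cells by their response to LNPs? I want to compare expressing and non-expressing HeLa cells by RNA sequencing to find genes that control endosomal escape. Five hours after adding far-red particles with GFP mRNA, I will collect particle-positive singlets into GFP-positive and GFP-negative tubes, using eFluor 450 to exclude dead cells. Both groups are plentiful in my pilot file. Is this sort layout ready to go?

As drawn, it could fill your negative tube with dying cells, and you would mistake their stress response for an escape signature. A few hours with LNPs can push some cells into a damaged state with reduced forward scatter, little GFP and close to ordinary particle brightness. Something like half may remain eFluor 450-negative. Support for that figure comes from just one dye dilution, so check your own staining.

Open the pilot file and see where the proposed negative gate falls on forward versus side scatter, relative to untreated cells. Then give an unfixed, treated sample 5 µg/mL propidium iodide and titrated Annexin V on a spare colour. Use calcium-containing binding buffer, allow 15–30 minutes at room temperature in the dark, dilute with that buffer and skip the wash. Expect practically all the damaged cells to light up.

Sort both tubes from the main scatter cloud, negative for both stains, and record how much you excluded. If few GFP-negative cells survive this gating, the original group mostly reflected damage and cannot be assigned to failed escape.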